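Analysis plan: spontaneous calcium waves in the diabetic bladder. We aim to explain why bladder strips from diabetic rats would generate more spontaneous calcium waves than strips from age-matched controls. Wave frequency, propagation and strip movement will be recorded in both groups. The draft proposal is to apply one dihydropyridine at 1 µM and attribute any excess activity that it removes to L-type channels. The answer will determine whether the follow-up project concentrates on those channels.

Rationale. Attribution will require agreement between two dihydropyridines. At 1 µM in isolated mouse renal pelvis, isradipine leaves no detectable Ca²⁺ waves, whereas nicardipine has little effect on their frequency or propagation. Should rat bladder behave similarly, the draft design would make our explanation of the diabetic excess depend on the drug selected. That holds whether such a gap comes from T-type block by isradipine, reliance on Cav1.3 or weaker L-type block by nicardipine.

Allocation. Separate strips from each animal will receive isradipine, nicardipine, the T-type blocker TTA-A2 or vehicle. All four treatments will be run in diabetic and control tissue, since agreement in one would not guarantee agreement in the other.

Recordings. Contraction experiments will comprise a baseline and tenfold increments from 1 nM to 10 µM, each with ten minutes of equilibration and five of recording. Imaging experiments will comprise ten minutes of baseline and twenty minutes at 1 µM.

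Outcomes. Wave frequency, distance travelled and movement will each be compared with the strip's own baseline and then with the change under vehicle. Movement will be scored even when no waves are visible, because loss of waves need not mean loss of contraction. The animal will be the unit of replication.

Primary comparison. We will first compare isradipine with nicardipine within each group, and only then ask how much of the diabetic excess each removes. The two drugs will not be pooled. An effect of TTA-A2 will be read as support for a T-type contribution, with no inference about the target of isradipine.

Decision. If both dihydropyridines suppress the excess activity at submicromolar concentrations, we will regard L-type dependence as supported and focus the follow-up there. If they conflict, we will describe the excess by its sensitivity to each named drug, attribute it to no channel, and keep the follow-up broad.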